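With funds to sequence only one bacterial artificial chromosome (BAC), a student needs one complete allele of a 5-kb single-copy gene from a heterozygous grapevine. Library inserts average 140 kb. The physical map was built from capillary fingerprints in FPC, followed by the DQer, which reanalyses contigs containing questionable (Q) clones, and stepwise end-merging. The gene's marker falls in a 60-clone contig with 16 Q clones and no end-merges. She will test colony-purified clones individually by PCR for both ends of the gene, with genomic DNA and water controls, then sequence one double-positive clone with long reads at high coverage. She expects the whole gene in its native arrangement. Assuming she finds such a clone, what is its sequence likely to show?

The feature that invites concern is the 16 Q clones in a contig of 60. A Q label means that a clone's fingerprint bands fit poorly into the contig's consensus. That can reflect false overlaps, mixed wells, noisy fingerprints or rearranged inserts. In a heterozygous grapevine it can also arise when intact clones from two divergent haplotypes are assembled together. The absence of end-merges excludes a bad join at that stage, although the contig could still be misassembled.

What she will sequence, however, is one physical insert, and errors in the map cannot alter its DNA. Her PCR tests that clone directly, wherever FPC placed it. A mixed well could supply the two gene ends from different clones, but colony purification deals with that, and the water control checks for contaminated reagents. A paralogue is excluded by the gene being single-copy. Primer mismatches could hide one allele, but she needs only one and is assumed to have a positive clone.

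Could a double-positive clone still carry a broken gene? An insert ending within the gene would lack one end and fail the screen. A chimeric insert would have to join two fragments carrying complementary parts of this same locus to pass with a disrupted gene, which is very improbable, while a junction elsewhere would leave the gene intact. An internal deletion could preserve both PCR sites, but BACs are maintained at low copy number, which limits rearrangement, and the event would have to fall within about 4% of the insert. Finally, long reads at high coverage should span all 5 kb many times, with no second allele present to confuse assembly.

The sequence is likely to show one complete allele in its native arrangement, with flanking DNA from the same haplotype. She should go ahead as planned.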